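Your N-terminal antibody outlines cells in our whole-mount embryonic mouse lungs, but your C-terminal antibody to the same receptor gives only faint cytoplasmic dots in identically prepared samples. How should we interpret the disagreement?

The likeliest explanation is that the outlines are the receptor and the C-terminal antibody is failing in whole mounts, leaving background dots. If the tail is intracellular, fixation, binding partners or poor permeabilization could hide it. A cleaved or internalized fragment is possible, but needs evidence.

Compare both antibodies on lightly fixed cryosections with 0.3% Triton, with and without citrate retrieval at pH 6, and include a secondary-only control. If C-terminal outlines appear, the problem was access. Check also that the lung isoform contains that epitope.

Knockout tissue is the decisive test of both patterns, with in situ hybridization a useful fallback for confirming which cells express the receptor. If the dots vanish in the knockout, look for a fragment by western blot and costain for endosomes.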